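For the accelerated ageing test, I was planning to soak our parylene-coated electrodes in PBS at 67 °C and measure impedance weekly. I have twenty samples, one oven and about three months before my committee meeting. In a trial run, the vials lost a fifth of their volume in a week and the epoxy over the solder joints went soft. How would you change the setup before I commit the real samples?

I'd move the joints out of the saline and seal the vials properly. Evaporation concentrates the PBS and wet epoxy creates leakage paths, and both lower impedance, mimicking parylene failure.

Use PTFE-lined caps with the leads sealed through a septum, keeping the joints outside, since the headspace is saturated too. If they must stay inside, clean off all flux and use a fully heat-cured epoxy with a glass transition above 100 °C, such as EPO-TEK 353ND. Weigh the vials weekly, replace losses with deionised water, and change the PBS fortnightly.

Trial this for a week on dummies, including a potted joint with no electrode, aiming for under 2% loss. If the epoxy still softens, drop to 57 °C.

Then put fourteen samples in the oven and six at 37 °C in a borrowed incubator or water bath. Ten weeks at 67 °C represents roughly eighteen months in the body, or nine at 57 °C, assuming ageing doubles every 10 °C. Tell your committee that this is approximate, especially near parylene C's glass transition.

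Take baseline spectra after a day's soak, and always measure in fresh PBS at the same temperature. Include 1 to 10 Hz, where leaks show earlier than at 1 kHz, and define failure beforehand, for example as a sustained 50% drop.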